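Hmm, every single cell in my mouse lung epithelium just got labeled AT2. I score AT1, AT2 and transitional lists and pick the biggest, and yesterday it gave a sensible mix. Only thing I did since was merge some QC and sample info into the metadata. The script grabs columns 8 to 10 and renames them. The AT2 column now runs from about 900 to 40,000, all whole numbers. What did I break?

The merge almost certainly shifted your columns, so the one you rename AT2 is now total UMI counts. Whole numbers from 900 to 40,000 fit library size, and they will beat module scores, which are usually small decimals, in every cell.

To confirm, compare that column with nCount_RNA in Seurat or total_counts in Scanpy, or with the per-cell sums of the raw counts if the original name was overwritten. The AT1 and transitional columns are probably wrong too.

Reload the object from before the renaming, add the metadata again, and select the scores by name. In Seurat, AddModuleScore with name = "lung" creates lung1, lung2 and lung3 in the order of your lists. In Scanpy, set score_name for each list. If you have no clean copy, delete the three mislabeled columns, restore the QC fields and rescore, since the expression matrix is untouched.

Also check that the metadata rows still match the cell barcodes in order, because merges can reorder, drop or duplicate rows. AddMetaData with barcodes as row names, or a pandas join on the barcode index, keeps them aligned. Put that check in the script before labeling, and you should get yesterday's mix back.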